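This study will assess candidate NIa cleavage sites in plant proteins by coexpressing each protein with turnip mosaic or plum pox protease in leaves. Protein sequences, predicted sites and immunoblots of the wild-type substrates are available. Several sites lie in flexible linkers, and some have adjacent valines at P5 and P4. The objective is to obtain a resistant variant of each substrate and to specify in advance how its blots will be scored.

Each proposed P1 alanine mutant will first be examined from P8 to P3′, with the cut shifted one and two residues in both directions. Any register with valine at P4 and alanine, serine, glycine or threonine at P1′ will be flagged, even without a P1 glutamine. This matters because the substitution can itself create a site: a P5 valine and the new alanine probably support cleavage one residue upstream.

Where that upstream register is flagged, we will change both P2 and P1 to alanine and repeat the scan. Unflagged sites will receive the single substitution.

Wild-type, single and any double mutants will be tagged at both ends, since one fragment may barely accumulate, and tested together against active and inactive protease. Resistance will mean an absence of fragments, regardless of how much full-length protein remains. Fragments of wild-type size will not establish the cut position, which requires terminal sequencing or mass spectrometry.

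The shift is inferred from one protein, and the double substitution is supported only for turnip mosaic protease. We will therefore score each protease separately.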